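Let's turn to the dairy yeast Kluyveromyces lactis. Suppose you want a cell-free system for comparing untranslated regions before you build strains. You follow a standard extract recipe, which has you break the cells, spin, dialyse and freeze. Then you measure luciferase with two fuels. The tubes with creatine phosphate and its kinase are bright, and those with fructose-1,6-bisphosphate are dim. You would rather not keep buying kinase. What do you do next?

Most people would add NAD and phosphate, then give up on the sugar phosphate. But dialysis probably drains away small molecules that glycolysis depends on, and those supplements don't seem to make up the loss. Instead, make the extract again, with no dialysis and no column. Compare both fuels in it, beside a dialysed portion, using one reporter. Don't add NAD automatically, because it can hurt crude extract. In Pichia, this simpler preparation can flip the order, giving fructose-1,6-bisphosphate roughly a twofold lead. The evidence is sparse and may not carry over to Kluyveromyces, so let those tubes tell you.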